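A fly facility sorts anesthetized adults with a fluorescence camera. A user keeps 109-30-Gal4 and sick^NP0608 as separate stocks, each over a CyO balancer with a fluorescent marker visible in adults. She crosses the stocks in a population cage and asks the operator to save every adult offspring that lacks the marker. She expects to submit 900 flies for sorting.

**1. How many unmarked adults should she expect?**

She should expect about zero. Ordinary balancer arithmetic gives 300, but assumes that flies inheriting neither balancer survive.

**2. Why does that assumption fail?**

The 109-30-Gal4 element sits in *sickie* (*sick*), making the driver a *sick* mutant chromosome. It does not complement the lethal sick^NP0608 allele, however the offspring are sorted.

**3. What should she do before filling the cage?**

She should sort a small brood, since occasional escapers have not been excluded, and plan separate crosses that keep the two insertions apart.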